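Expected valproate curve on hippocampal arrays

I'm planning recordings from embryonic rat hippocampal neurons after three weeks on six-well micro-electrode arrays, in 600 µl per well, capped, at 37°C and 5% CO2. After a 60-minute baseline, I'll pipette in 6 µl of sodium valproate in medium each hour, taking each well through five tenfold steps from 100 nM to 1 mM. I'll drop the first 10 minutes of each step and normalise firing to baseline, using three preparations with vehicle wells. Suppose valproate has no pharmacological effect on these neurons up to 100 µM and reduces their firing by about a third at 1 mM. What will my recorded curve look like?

From the neurons' position, each hour begins with a brief opening of the cap and the arrival of 1% more medium. The fluid movement and small shifts in temperature and CO2 can disturb firing, but this usually settles within minutes. The ten-minute exclusion should remove most of it, and vehicle wells receive the same handling. With gentle mixing, the freely soluble drug should be distributed for the analysed period.

The surroundings also change slightly over the six hours. Five additions increase the volume by 5%, too little to matter on a tenfold concentration scale. At the top dose, sodium valproate adds only about 1 mM sodium and 2 mOsm/kg, with negligible effect on the pH of buffered medium. These changes are far too small to plausibly remove a third of the firing.

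Because the highest dose comes last, gradual rundown could masquerade as inhibition. However, mature cultures kept capped, warm and gassed should remain active over this period. Drift would have to approach 30% to imitate or hide the effect, and it would be evident in the vehicle wells.

The recorded curve should therefore stay near 100% of baseline, tracking vehicle with ordinary scatter, at 100 nM, 1 µM, 10 µM and 100 µM, then fall to roughly 65 to 70% at 1 mM. It will show only the start of inhibition, with no lower plateau, so an IC50 cannot be fitted meaningfully and should be reported as not reached at 1 mM.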